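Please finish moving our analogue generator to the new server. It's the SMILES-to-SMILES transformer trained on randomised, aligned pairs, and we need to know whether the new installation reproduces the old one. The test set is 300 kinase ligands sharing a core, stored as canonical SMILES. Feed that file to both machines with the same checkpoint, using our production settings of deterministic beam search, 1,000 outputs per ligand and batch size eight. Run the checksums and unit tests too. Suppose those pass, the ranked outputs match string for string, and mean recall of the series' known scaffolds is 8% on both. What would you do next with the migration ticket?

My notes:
Eight per cent is the number that catches my eye, since it seems low for a thousand outputs per ligand in a series sharing a core. The old server gives the same figure, though, and the ticket asks whether the new one reproduces it. I need a reason the agreement could be misleading before I hold anything up.

The input format is one candidate. The model learned from randomised, aligned pairs and is being fed canonical strings. Such a model tends to follow the way its input is written, so a single spelling per ligand may narrow where it makes changes, and several randomised spellings might improve recall. But that would be a property of the checkpoint and how we use it, on either machine. Both received the same file, so it cannot undermine the comparison.

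Could the test be too narrow? These ligands cover little chemical space, which would matter if I were judging the generator's usefulness. For an installation, they exercise the same tokeniser, weights and decoding code that other molecules would. Up to 300,000 strings agreeing in rank is a demanding result, because deep beams contain near ties that small numerical differences can reorder. The checksums cover the possibility of damaged files affecting tokens this series never uses.

Batching could alter padding and floating point behaviour, but I am testing at batch size eight with the production search settings, so that is already covered. Nor is this likely to be two empty or wholly broken runs agreeing, since they recover some known scaffolds and the unit tests pass. With deterministic decoding, repeating over seeds would tell me nothing more.

None of these gives me grounds for another run. I am very confident that the new installation reproduces the old one as we use it. I will record the checksums, test results, settings and exact output match, including the 8% recall on both machines, and close the migration ticket as complete.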